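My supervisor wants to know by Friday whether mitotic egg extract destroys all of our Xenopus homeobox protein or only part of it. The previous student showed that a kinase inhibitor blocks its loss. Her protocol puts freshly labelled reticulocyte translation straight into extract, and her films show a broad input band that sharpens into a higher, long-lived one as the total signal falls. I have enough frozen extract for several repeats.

That broad input makes me wonder what happened during translation. The lysate has its own kinases, and phosphates added there could carry the protein more quickly through the degradable intermediates to a protected, hyperphosphorylated state. Simply repeating her protocol would reproduce any such bias.

So I need two starting materials from one reaction. One stays as it is. The other spends 30 minutes at 37°C with enough alkaline phosphatase beads to reduce it to its fastest band, with a plain-bead mock alongside. Using immobilized enzyme lets me keep phosphatase out of the extract, because a desalting spin column will catch the beads. Every portion gets the column.

Then I will put 2 µL of each, matched for counts and lysate, into 18 µL of the same extract at 25°C and sample for an hour. My measure is the total of all forms over the starting total.

If the treated protein climbs later and disappears more fully, her films understated how much is degradable. I know of this effect for only one muscle protein, so ours may show no difference, in which case her protocol stands.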